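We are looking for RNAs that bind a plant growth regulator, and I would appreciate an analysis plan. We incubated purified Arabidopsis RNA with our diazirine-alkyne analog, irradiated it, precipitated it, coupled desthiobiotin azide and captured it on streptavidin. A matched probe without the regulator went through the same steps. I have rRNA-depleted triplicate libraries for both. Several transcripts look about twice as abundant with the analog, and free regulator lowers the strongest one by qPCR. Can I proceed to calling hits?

Yes, go ahead with a standard differential enrichment analysis. Desthiobiotin can cause trouble when it is already on the probe during UV exposure, because weak contacts made by the tag or linker become covalent and can swamp the target. You coupled it after irradiation and precipitation, so it was absent when the crosslinks formed. There is no reason to redesign your probe or repeat the capture.

Check that replicates agree and that the transcripts of interest have adequate counts. Then use a count-based package such as DESeq2 to compare the analog libraries with those from the regulator-free probe. Take log₂ fold change above 0.5 and adjusted p below 0.05 as starting thresholds. A twofold difference is plausible for a real binder in this assay.

Confirm the shortlist by RT-qPCR with and without free regulator, including two unrelated transcripts. If f is the fraction reserved as input, percent input equals 100 × f × 2^(Ct_input − Ct_pulldown). Carry forward the candidates whose recovery falls while the unrelated transcripts hold steady.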